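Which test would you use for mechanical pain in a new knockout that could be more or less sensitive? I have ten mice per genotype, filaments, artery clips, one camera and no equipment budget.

I'd use von Frey filaments across a range of forces, since a response curve can reveal a shift in either direction.

1. Habituate the mice on mesh for an hour on two days and again before testing.
2. Working blind to genotype, apply 0.07, 0.16, 0.4, 0.6, 1, 1.4 and 2 g in ascending order, five times per hindpaw, at least 30 seconds apart.
3. Repeat on another day, average each mouse's withdrawal frequencies and compare genotypes by repeated measures ANOVA.

Up-down thresholds are quicker, but can miss changes confined to stronger forces. Filament withdrawal also partly reflects touch, so if the knockouts look normal or less sensitive, finish with an approved 60-second artery clip pinch, filming from below. Time both paw shaking and licking, since a more sensitive mouse may shake more and lick less. Keep scoring for about five minutes after removal, when prolonged licking suggests heightened pain.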